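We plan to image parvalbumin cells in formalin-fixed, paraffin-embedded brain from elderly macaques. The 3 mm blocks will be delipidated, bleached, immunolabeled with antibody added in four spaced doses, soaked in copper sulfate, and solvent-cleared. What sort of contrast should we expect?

Most people would fear a bright rim and dark core, but your spaced dosing already addresses that. I'm more interested in the fact that background removal follows labeling. Whatever dims unwanted fluorescence may also dim the wanted kind, if both are present.

Here copper meets pigment and labeled neurons together. In cleared human blocks it can weaken both, probably through an effect on the attached dye. I suspect the same in macaque, so contrast might not improve, and faint cells could be missed.

I would give the copper between bleaching and the first antibody: 10 mM in 50 mM ammonium acetate, pH 5, for three hours in the dark. Follow with two hour-long PBS washes and one overnight. In human tissue, the benefit survives weeks of processing.

Even there, results differ between labs, so try neighbouring pieces with copper before, copper after and no copper, each with a no-primary control. Keep imaging settings fixed, and adopt pretreatment if it lowers background while preserving background-subtracted signal at surface and core.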